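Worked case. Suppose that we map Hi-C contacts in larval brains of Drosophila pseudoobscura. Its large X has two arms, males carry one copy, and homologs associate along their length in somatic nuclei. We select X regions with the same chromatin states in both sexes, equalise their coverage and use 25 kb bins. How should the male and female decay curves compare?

The problem asks us to predict a part from a joined whole. It is tempting to deduct the missing part's contribution and keep the remainder, but parts that touch can shape one another. The remainder may then be a different object.

Here, contacts between homologs make up a growing share of female signal with distance, so deduction predicts a steeper male curve. A model of D. melanogaster chromatin gives the opposite result once the unpaired chain can rearrange: distant contacts become relatively more common, probably because the chain is floppier. We should tentatively expect shallower male decay, which could easily be mistaken for an overlooked chromatin difference. Neither its direction nor its size is established for this species by that model.

Matching states and coverage therefore leaves pairing uncontrolled. To check the prediction, represent this X as state-labelled 10 kb beads and run it twice, once tethered to its homolog and once started apart without tethers. Fit both over 50–375 kb, state by state. If lost pairing contributes as modelled, inactive and active regions should both flatten, in the brains as in the simulation.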